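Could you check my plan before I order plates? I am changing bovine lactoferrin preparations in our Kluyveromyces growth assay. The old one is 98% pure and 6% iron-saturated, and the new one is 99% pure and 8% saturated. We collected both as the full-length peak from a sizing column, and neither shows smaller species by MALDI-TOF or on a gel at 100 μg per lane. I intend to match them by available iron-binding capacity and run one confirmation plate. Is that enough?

Yes, that is a sound plan. Capacity misleads when one material is intact and the other is a dairy powder rich in fragments. The intact protein can then remain around 16 times weaker even at lower iron saturation, and you would have to vary source and iron independently. Your heavily loaded gels and mass spectra already show that both preparations are intact, so that concern does not apply.

Calculate capacity as purity × (1 − fractional saturation). The old preparation gives 0.98 × 0.94 = 0.92, and the new one gives 0.99 × 0.92 = 0.91. The correction is about 1%, far below what the assay resolves, so use equal concentrations.

Measure protein in both stocks and set up duplicate twofold series side by side, with the same medium, inoculum and reading time. Include growth and sterility controls. Start at 1,024 μg/ml, because intact lactoferrin can be a weak inhibitor. If the minimum inhibitory concentrations agree within one dilution, make the switch and carry on with your experiments.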